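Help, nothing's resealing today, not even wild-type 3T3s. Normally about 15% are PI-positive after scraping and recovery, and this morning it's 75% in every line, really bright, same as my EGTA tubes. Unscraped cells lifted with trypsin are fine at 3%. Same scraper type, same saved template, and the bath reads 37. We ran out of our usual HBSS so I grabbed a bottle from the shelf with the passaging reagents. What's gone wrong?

That HBSS is almost certainly calcium- and magnesium-free, as bottles kept for passaging usually are. Resealing needs extracellular calcium, which explains why every line looks like your EGTA tubes while unscraped cells are fine. Check the label for "no calcium, no magnesium" or "CMF", and for EDTA.

Borrow HBSS with calcium and magnesium, or supplement yours to about 1.3 mM calcium and 0.9 mM magnesium. For 50 mL, add 65 µL of 1 M calcium chloride and 45 µL of 1 M magnesium chloride. If it contains EDTA, use another bottle. DPBS with calcium and magnesium will also do for today. Warm it and use it for the rinse and scrape as well as recovery, because repair starts within seconds.

To confirm, scrape wild-type cells in the borrowed HBSS with and without added calcium, alongside an EGTA control. The supplemented sample should return to about 15% PI-positive. If the label says calcium is already there, check that the bottle is 1X and around pH 7.4, then compare against scraping in complete medium.

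This morning's scraped samples need repeating from fresh dishes, since adding calcium now won't rescue cells that have been open that long. Run the quick wild-type test before committing your remaining plates.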